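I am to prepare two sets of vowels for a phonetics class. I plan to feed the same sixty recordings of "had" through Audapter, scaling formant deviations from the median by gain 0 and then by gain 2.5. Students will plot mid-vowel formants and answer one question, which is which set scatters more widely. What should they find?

Speakers might adjust to altered feedback, but recordings cannot. What catches my eye is the zero, since disabling something often leaves a working remnant. Bacteria lacking a supply enzyme for a surface sugar still respond almost normally to an antibacterial protein that needs it, possibly because enough sugar remains.

Audapter's clamp is likewise partial. The limited evidence suggests that gain 0 leaves about half the measured deviation, probably through imperfect tracking and filtering. Anyone needing a particular reduction must choose the gain from re-measured output.

But a remnant misleads only if the answer depends on its size, and my students need only an ordering. Gain 2.5 delivers close to its stated magnification, so that set would be much wider even if the clamp removed nothing. I will process both sets as planned, with no calibration run, and put gain 2.5 on the answer sheet.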